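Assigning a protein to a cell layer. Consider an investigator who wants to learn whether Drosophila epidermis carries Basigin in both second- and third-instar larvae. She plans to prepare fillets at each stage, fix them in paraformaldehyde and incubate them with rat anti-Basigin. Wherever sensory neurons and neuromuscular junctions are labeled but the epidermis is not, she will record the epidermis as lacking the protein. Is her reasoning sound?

A positive control demonstrates detection in the cells that make up the control. It does not guarantee detection in their neighbors. In fillets fixed before this antibody is added, Basigin can be undetectable in the epidermis although neurons and junctions stain. The investigator could thus record a convincing but false absence.

She should expose the tissue to the antibody while it is still alive:

1. Dilute the primary 1:100 without detergent, so that membranes remain intact, and leave it on unfixed fillets for 15 minutes at room temperature.
2. Wash with three changes of PBS, one every 3 minutes.
3. Transfer directly to 4% paraformaldehyde. Eighteen minutes at room temperature is standard.
4. Permeabilize, and proceed to counterstains and secondary antibodies.

Tween-20 is workable in the last step, and 0.3% is a reasonable concentration to try. It is reportedly required instead of Triton X-100 for this antibody, although its superiority has not been shown. The order of the steps matters most, because Tween-20 alone does not restore epidermal signal to tissue fixed first.

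Live application labels epidermal cell borders, along with stretches of dendrite that overlap the septate junction marker Coracle. The observation is qualitative and unexplained. Fixative might conceal the epitope, or live incubation might gather scattered molecules into visible clusters. Independent GFP protein traps produce a similar pattern, making a wholly spurious signal unlikely without proving specificity. She can test that by asking whether epidermal knockdown weakens the stain.

The procedure misses intracellular protein, and its benefit should not be assumed for other antibodies or tissues. For those, fixing first remains the default, with a live comparison added when the epitope is extracellular and a negative result matters. For her present question, she should stain both stages live and score the epidermal borders directly.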